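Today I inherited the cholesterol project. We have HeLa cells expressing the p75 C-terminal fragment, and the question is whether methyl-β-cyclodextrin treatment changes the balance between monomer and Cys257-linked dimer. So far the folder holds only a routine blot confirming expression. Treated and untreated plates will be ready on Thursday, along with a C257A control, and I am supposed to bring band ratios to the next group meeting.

My instinct is to leave out reductant, but this fragment can then smear and lose monomer signal, probably by aggregating. I could end up presenting an inflated dimer ratio. Our usual 5% β-mercaptoethanol risks the dimer itself. What I need is SDS sample buffer with 1%, which should clean up the lane and leave the transmembrane disulfide standing. Equimolar DTT is no substitute.

I'll lyse cold with protease inhibitors and 10 mM iodoacetamide, though that alone may not prevent smearing. Since 1% comes from a single lab's experience, I'll first split one lysate across 0%, 1% and 5%, with blank lanes between. Using the intracellular-domain antibody, I want distinct bands near 25–30 and 50 kDa. If I lose the dimer, I'll use less reductant, and if the smear lingers, slightly more. The upper band must disappear with full reduction and be absent from C257A.

After that, every tube gets the same buffer, heating and waiting time. My slide will give the reductant concentration and call the ratios relative comparisons.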